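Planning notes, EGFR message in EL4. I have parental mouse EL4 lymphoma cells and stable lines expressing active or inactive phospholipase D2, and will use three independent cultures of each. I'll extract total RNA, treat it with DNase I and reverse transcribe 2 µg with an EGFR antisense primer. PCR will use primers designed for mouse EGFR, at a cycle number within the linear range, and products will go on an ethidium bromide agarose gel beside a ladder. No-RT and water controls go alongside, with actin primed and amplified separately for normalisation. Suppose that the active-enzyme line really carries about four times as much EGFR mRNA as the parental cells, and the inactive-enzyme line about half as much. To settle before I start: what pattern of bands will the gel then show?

Your expected ratios of 4 : 1 : 0.5 span eightfold, or about three PCR cycles, so the first question is whether anything saturates across that span. Two micrograms of total RNA holds roughly 20 to 100 ng of mRNA, with EGFR a tiny fraction. Picomoles of antisense primer will greatly exceed the target, so reverse transcription should stay proportional. Ethidium bromide shows bands from a few nanograms to roughly 100 ng reasonably well. If the parental band holds 20 ng, the others would hold about 80 and 10 ng, which fits. Actin is far more abundant and needs fewer cycles, but your separate reactions allow that.

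Could the primers pick up ErbB2, ErbB3 or ErbB4 instead? To distort the pattern, a relative would have to bind both primers, amplify nearly as efficiently as EGFR and give a product of about the same size. Even if it were more abundant, that is unlikely with primers designed for mouse EGFR, because the family members differ substantially in nucleotide sequence. The ladder would also expose most stray products.

You should see a single band at the predicted EGFR size, brightest in the active PLD2 line, intermediate in parental cells and faintest in the inactive line, consistently across the three cultures. Actin should be about equal throughout, and the no-RT and water lanes should lack the product. Normalised densitometry should give roughly 4 : 1 : 0.5, with the twofold decrease less obvious by eye than the increase.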